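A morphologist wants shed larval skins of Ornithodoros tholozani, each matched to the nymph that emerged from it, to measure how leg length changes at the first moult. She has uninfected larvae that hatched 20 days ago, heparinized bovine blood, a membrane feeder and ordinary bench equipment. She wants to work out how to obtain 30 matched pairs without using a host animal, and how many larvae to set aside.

Feed the larvae by submerging them in blood overnight. The reason follows from how each pair arises.

A skin requires a moult, and that moult requires a meal. Starting with N larvae, the expected number of pairs is therefore N × e × m, where e is the fraction of all exposed larvae that engorge and m is the fraction of engorged larvae that moult.

A membrane keeps e low, evidently because such small larvae struggle to attach. Better care afterwards can only improve m. Since the larvae tolerate immersion, removing the barrier addresses the limiting term.

At 14–32 days after hatching, place them in fives in 100 µL of heparinized bovine blood, using 1.5 mL conical tubes at 35°C. The following morning, wash three times with phosphate-buffered saline and dry on tissue. Keep one fed larva per ventilated tube at 25°C and 80% relative humidity in the dark, which also preserves the pairing.

Finally, N = 30/(e × m). If about half complete both steps, she needs around 60, plus spares. Immersion time has not been optimized, so she should estimate both fractions from a few timed tubes.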